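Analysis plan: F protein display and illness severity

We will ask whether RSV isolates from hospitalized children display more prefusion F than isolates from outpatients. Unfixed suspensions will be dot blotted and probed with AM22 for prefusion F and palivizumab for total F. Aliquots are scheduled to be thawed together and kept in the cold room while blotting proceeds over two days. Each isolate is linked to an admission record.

The wait in the cold room could create differences between isolates. Many are less stable at 4 °C than at 20 °C, and sensitive ones can lose much of their prefusion signal within a day despite unchanged total F. We will therefore thaw small batches, hold them at 20 °C and blot after an equally short interval. Groups will be compared on P/(P + T), where P and T are background-subtracted AM22 and palivizumab signals. Because conformational evidence is limited and isolates vary, refrigeration will require showing that each isolate stays near baseline throughout the intended hold.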